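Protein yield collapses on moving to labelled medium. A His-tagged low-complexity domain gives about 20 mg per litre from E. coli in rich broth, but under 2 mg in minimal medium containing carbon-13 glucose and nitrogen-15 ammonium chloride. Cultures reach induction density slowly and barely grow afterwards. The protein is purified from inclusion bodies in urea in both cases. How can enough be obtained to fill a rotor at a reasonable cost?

Grow the cells in rich broth and use labelled medium only for expression, since poor growth in minimal medium looks like the main problem. At an OD600 of 0.7, gently pellet four litres, wash in M9 salts and resuspend in one litre containing 4 g labelled glucose, 1 g labelled ammonium chloride, magnesium, thiamine and trace metals. Allow an hour's recovery in baffled flasks, then induce with 0.5 to 1 mM IPTG for four to six hours at 37 °C.

Rehearse at small scale unlabelled. If the pH falls below 6.5, double the phosphate. If cells still stall, suspect leaky, toxic expression and try fresh pLysS transformants. Failing that, add 10% labelled rich medium.

Aim for 10 to 15 mg for a 3.2 mm rotor, and check incorporation by mass spectrometry.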